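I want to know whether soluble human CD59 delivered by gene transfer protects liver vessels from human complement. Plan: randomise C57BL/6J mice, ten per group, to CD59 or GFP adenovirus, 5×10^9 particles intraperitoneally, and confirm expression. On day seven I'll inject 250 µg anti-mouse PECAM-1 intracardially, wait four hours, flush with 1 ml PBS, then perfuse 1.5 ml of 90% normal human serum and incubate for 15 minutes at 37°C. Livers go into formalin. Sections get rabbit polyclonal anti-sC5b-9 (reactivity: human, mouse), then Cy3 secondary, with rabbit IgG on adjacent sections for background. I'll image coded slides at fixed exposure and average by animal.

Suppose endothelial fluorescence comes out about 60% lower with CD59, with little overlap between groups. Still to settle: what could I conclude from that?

Let's trace what makes the endothelium glow. Cy3 reports rabbit antibody bound to terminal complement components from either species. Rabbit IgG sections account for nonspecific binding, autofluorescence and GFP bleed-through, but they can't tell us whose complement we see.

So could it be the mouse's? Adenovirus activates complement, but mainly just after injection, a week before we look, and both groups get the same dose. The four hours with anti-PECAM-1 are a more credible source, because they put antibody on the very surface we measure. However, mouse classical pathway activity is comparatively weak, and the endothelium carries Crry and other regulators suited to its own complement. We then flush and expose that antibody-coated surface to nearly neat human serum at 37°C, a much stronger challenge.

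Now suppose CD59 did nothing to human complement. To get our result, mouse deposits would have to supply at least 60% of the control signal, and human CD59 would have to abolish them. If it only halved them, even an entirely murine signal wouldn't suffice. A modest mouse background is much likelier, and if unchanged by treatment it would dilute the effect. A few mice given heat-inactivated human serum would measure it.

We might also worry that the flush removes soluble CD59, or that the polyclonal stains incomplete complexes that CD59 has already stopped. Both would tend to hide inhibition, so neither explains a large fall.

We could therefore reasonably conclude that soluble CD59 gene transfer substantially reduces human membrane attack complex deposition on mouse liver endothelium in this acute, antibody-driven model. The 60% describes staining and needn't equal the reduction in functional pores. Showing that the vessels also escape injury would take a readout such as leakage or endothelial death.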